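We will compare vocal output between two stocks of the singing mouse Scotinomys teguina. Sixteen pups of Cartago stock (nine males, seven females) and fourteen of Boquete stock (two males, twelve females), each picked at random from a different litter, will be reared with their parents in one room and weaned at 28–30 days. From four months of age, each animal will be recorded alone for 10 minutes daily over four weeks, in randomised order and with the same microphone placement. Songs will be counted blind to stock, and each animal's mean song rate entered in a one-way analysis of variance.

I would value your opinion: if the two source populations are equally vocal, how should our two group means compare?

Let's follow one mouse into the recording chamber. It is lifted from its cage, set down alone, perhaps freezes for a while, and then explores. That could suppress singing during a ten-minute session, but both stocks get the same handling and four weeks to habituate, so we have no particular reason to expect a bias.

Could it matter that female and male pups give up calling at different ages? Isolation calls end before weaning, and our animals are at least four months old, so that timing has no bearing on these counts.

What our mouse produces now is the adult advertisement song, and here its sex matters greatly. Song in this species is promoted by androgens, and although females do sing, males sing considerably more often. Our Cartago group is 56% male, while our Boquete group is only 14% male. With identical populations, the expected gap is therefore about 42% of the difference between male and female rates. As a rough illustration, if males give three songs per session and females one, we get means of 2.1 and 1.3. Repeated recording only makes that biased comparison more precise.

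So we should expect the Cartago mean to be higher, plausibly by half or more, even if the populations are equally vocal. A one-way analysis would attribute that gap to stock. We should fit sex alongside stock and compare within sexes, relying mainly on the seven versus twelve females, and add Boquete males, since two cannot support a useful male comparison.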